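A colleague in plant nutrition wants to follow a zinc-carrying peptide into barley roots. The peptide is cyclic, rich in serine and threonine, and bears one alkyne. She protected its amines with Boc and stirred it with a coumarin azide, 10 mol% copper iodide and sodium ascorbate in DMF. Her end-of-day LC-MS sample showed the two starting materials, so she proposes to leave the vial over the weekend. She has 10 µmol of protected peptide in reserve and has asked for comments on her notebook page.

More time is unlikely to be the best remedy. A peptide that carries zinc may well bind copper, and hers is in tenfold excess over the catalyst. Boc covers only the amines, leaving neighboring hydroxyls and backbone amides that could hold enough copper to prevent any coupling. The most important change is to restart with a copper ligand already present.

This advice has a narrow basis, the trapping is inferred, and results differ from lab to lab. She should try the following on a small portion, with and without ligand, before using the full amounts.

1. Dissolve 10 µmol of protected peptide and 20 µmol of azide in 1.25 mL of DMF under argon.
2. Premix 2 µmol of copper(I) iodide with 2 µmol of 2,2′-bipyridine. Add this, followed by 4 µmol of sodium ascorbate. These loadings are estimates and may need adjusting.
3. Stir for two hours at room temperature and analyze by LC-MS. If conversion lags, heat to 60°C and sample again.
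4. Add the alkyne and azide masses to obtain the product's neutral mass, M. Look for ions near M + 1 and (M + 2)/2, a shrinking alkyne peak, and coumarin absorbance in the new peptide peak.
5. If the reaction stalls, couple the azide to a simple alkyne in two vials, one also containing the peptide. Failure only with peptide suggests catalyst trapping, so compare small reactions with extra copper-bipyridine or with THPTA or TBTA, which are standard ligands but untested here. Failure in both vials suggests bad reagents or oxygen.
6. Purify confirmed product on C18, using 10–90% acetonitrile in water with 0.1% TFA.
7. After checking that a little of the conjugate tolerates the acid, treat it with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature. Repurify it before applying it to roots.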